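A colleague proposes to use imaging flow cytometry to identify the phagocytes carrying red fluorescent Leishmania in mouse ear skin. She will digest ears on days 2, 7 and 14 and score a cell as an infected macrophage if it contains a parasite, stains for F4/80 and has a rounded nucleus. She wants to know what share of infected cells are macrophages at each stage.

Split the parasite-bearing cells by Ly6G (clone 1A8) and Ly6C before naming any of them. The proposed criteria would not ensure a single population in another ear infection: with one vaccinia strain, if not more, Ly6G+ cells stain for F4/80 and CD68 on day 5, and enriched preparations look predominantly mononuclear. Leishmania lesions may or may not share that overlap, but it would assign parasites to the wrong host cell.

She should gate focused, live, single CD11b+ cells lacking CD19, CD90 and NK1.1, make the split, and confirm from the images that parasites are internal. Ly6G should outline the cell, since an internal spot could be an engulfed neutrophil. With the F4/80 threshold set from fluorescence-minus-one and isotype controls, she can then measure the Ly6G+ fraction of her "infected macrophages" on each day.

A trivial fraction clears that day's score of this concern, whereas a large one should be reported separately as infected Ly6C+Ly6G+ cells. I recommend proceeding once both antibodies are in the panel.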